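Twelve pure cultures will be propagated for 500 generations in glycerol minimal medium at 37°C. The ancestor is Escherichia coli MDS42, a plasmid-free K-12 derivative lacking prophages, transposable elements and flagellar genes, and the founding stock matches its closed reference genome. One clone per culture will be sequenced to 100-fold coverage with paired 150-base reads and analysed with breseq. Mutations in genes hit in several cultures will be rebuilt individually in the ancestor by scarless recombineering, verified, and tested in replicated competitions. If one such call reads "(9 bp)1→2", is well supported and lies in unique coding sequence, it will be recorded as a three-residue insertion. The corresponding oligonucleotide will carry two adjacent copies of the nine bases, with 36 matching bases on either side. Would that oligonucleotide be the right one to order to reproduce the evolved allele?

The notation says that nine bases present once in the ancestor occur twice, side by side, in the evolved clone. That is an inference from short reads, so I want to be sure that no other structure would produce it. Nine is a suggestive length, because insertion sequences such as IS1 and IS10 typically duplicate nine bases of their target. If an element lay between the copies, the real allele would probably destroy the gene, and adding three residues would test quite a different mutation.

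Where would such an element come from, though? MDS42 has no transposable elements, prophages or plasmids, the founding stock matches its closed reference, and pure cultures offer no donor. The reads also bear on it directly. Both copies together occupy only eighteen bases, so at 100-fold coverage dozens of 150-base reads should cross the pair and continue into unique sequence on both sides. An intervening element would prevent that. A short tandem duplication arising during replication or repair explains the call without difficulty.

Misplaced reads from a similar gene are unlikely because the site is unique, and a library artefact would not give consistent support across many independent fragments. Nine added bases preserve the frame. If the repeat starts within a codon, the junction creates a new codon, which could occasionally be a stop, but that would be plain on translation, and the same DNA would reproduce it regardless.

The oligonucleotide comes to ninety bases, eighteen for the two copies and thirty-six for each arm. Since the arms match the sequence on either side of the ancestor's single copy, recombination replaces one copy with two, a net gain of nine. Those are ordinary dimensions for recombineering, and the planned verification will catch synthesis errors. Whether the allele improves fitness on its own is a matter for the competitions.

I am very confident that the call means what it says and that the design matches it. I would order that oligonucleotide.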